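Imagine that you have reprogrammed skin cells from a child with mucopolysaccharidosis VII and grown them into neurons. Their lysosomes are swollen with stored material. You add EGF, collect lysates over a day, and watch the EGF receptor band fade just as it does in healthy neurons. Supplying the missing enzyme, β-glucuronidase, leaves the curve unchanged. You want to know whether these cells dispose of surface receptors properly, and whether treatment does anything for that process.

So far, you know that they dispose of the EGF receptor, or EGFR. To disappear, a receptor must be taken in, sorted, delivered and digested, and different receptors make that journey differently. EGFR is spread across the membrane. The coxsackievirus and adenovirus receptor, called CAR, relies on lipid rafts, actin and dynamin for entry. Neurons like yours can clear EGFR while leaving CAR almost untouched, and enzyme can restore CAR clearance. You could repeat your blot forever and miss both facts.

The decision that matters most, then, is to measure both receptors. Next, measure them in differentiated control, patient and treated patient cells. Run progenitors alongside to learn about stage, but remember that they can degrade both normally.

At the bench, give separate wells EGF or recombinant canine adenovirus type 2 fiber knob, a protein that triggers CAR uptake. Bind at 200 ng/mL for 15 minutes at 4°C, then switch to ligand-free medium at 37°C. Collect EGFR samples at 0, 0.5, 4 and 24 hours, and CAR samples at 0, 0.5 and 2 hours. These starting conditions suit progenitors, so adjust them until healthy neurons show clear loss, roughly half for CAR.

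Now blot. Divide receptor by actin at each time, divide that by the baseline ratio, and multiply by 100. Assess disease and treatment effects for each receptor separately.

Stain for the receptor and LAMP1 to check arrival at lysosomes. Because a lingering band could mean failed entry or failed digestion, consider surface labeling and a lysosomal inhibitor control. The autophagy marker LC3-II gives you a separate readout of rescue.

If just one receptor persists, call it a cargo-selective endolysosomal defect. The evidence here is narrow, and entry route remains an unproven explanation, so try further patient lines and other raft receptors before you generalize.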